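Reading hastily, I would take the most sulfur-rich chitosan coating to be the one with the most thiol grafted onto it. Yet when the film is very thin and lies on gold, much of that sulfur can be attached to the metal, probably after displacing the film. I would be choosing a damaged coating.

I could misread non-infectious virus-like particles just as easily. Their structural protein, Gag, can pellet abundantly when no recognisable particles form, probably riding on membrane fragments. Both signals pool the wanted thing with something else, so a bigger signal needn't mean more of it.

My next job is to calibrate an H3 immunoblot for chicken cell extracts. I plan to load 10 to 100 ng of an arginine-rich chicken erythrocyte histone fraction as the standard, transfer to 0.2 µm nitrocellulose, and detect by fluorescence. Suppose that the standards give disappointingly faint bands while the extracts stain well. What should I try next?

Those nanograms are a pooled quantity too. H3 corresponds to the grafted thiol or the true particles, and any other histones to the remainder. Loading more would brighten the bands, but if the standard is mostly something else, I would still overestimate H3 in every extract.

The commercial arginine-rich calf thymus fraction, type VIII-S, is mostly H4 and H2 variants and cannot serve as H3. For chicken material that is only grounds for suspicion. I will analyse this lot by tryptic LC-MS/MS, grouping variants by family and counting shared peptides once, and run a 15% gel beside purified histones in case digestion undercounts H3. If it proves mixed, I will list it by mass as mixed core histones. Meanwhile I will rebuild the curve with recombinant H3.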